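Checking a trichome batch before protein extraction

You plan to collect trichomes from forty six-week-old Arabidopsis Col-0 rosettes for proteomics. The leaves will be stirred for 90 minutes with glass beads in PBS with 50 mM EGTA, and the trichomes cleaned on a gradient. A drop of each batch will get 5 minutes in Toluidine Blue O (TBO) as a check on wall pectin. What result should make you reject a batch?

Do not reject a batch for being pale at 5 minutes. Most stirred trichomes look clear or faint at that point, when most vortexed ones are already pinkish purple, yet both kinds show the color after about an hour. The difference has been seen but not quantified.

Leave your test drop in TBO for about 60 minutes, and put a second drop in Ruthenium Red, which should give an even red. Late purple argues against wholesale stripping by EGTA, and red confirms that pectin is there. Neither guarantees undamaged walls or complete retention.

To confirm the effect of handling, halve a small sample and vortex one portion with beads for 3 × 30 seconds. Examine both after 5 and 60 minutes in TBO. Quicker color after vortexing means that stainable material came through the stirring.

If both remain colorless at an hour, check the TBO solution and the Ruthenium Red result before blaming the isolation. If the batch is purple at an hour and evenly red, pass it on this check.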